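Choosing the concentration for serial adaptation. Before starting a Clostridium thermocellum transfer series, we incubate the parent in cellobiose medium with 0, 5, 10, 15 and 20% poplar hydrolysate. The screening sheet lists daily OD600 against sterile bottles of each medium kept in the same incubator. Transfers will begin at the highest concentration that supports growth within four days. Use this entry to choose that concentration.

An OD600 reading combines cell turbidity with the color of the liquid, and both can change. Wild-type and tolerant C. thermocellum can fade poplar hydrolysate until cultures read negative against sterile medium. A level curve may therefore conceal growth and lead you to start too low.

1. Accept strong rises as growth, because fading only lowers readings.
2. Repeat the concentrations with flat or falling curves, since these decide the choice. Sample at inoculation and daily.
3. Read each mixed sample against water, centrifuge it, and promptly read its supernatant at the same dilution and path length. This captures that bottle's current color.
4. Calculate cell OD = whole-culture OD − supernatant OD. Process sterile bottles too, because precipitates would count as cells.
5. Choose the highest concentration where cell OD rises beyond replicate noise within four days. Confirm borderline cases by cell counts, as the correction needs checking on your material.
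6. Record any remaining concentrations as showing no detectable growth within four days, because inhibited cultures may start much later.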